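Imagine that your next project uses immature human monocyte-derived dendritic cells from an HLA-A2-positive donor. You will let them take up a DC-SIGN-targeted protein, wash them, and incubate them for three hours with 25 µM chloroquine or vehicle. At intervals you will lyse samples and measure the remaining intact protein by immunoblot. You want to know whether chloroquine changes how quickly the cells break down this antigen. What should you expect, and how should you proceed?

You should expect the protein to last longer, because chloroquine slows the degradation of internalized cargo.

Now, these cells and this dose may remind you of a difficulty. Chloroquine can lower their surface HLA-A2 while T cells still respond normally to added minimal peptide. When you use a T cell response to infer a processing route, you therefore stain the restricting allele. You also test each activation state you mean to describe, since LPS can make presentation of a DC-SIGN-targeted antigen proteasome-dependent.

But look at where today's signal comes from. It is a band of protein in a lysate. Nothing has to be displayed on MHC-I for that band to appear, so the ordinary pulse and chase will do.

First, load the cells as one batch, so that both arms begin with the same cargo. Second, wash away free protein and save a starting sample. Third, divide the cells between chloroquine and vehicle, and collect equal numbers at, say, one, two and three hours, checking viability as usual. Fourth, lyse them on ice with protease inhibitors, so that digestion does not continue in the tube. Fifth, blot equal cell equivalents with a loading control, keeping the signals within the linear range. Sixth, correct each intact band for loading and divide it by the corrected starting band. That gives you the fraction remaining, which you plot against time for each arm. Finally, repeat with cells from other donors, comparing drug and vehicle within each donor.

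How far apart the curves lie will depend on your protein. If the vehicle band barely fades in three hours, you need a longer chase to see any protection. If it fades and the chloroquine band persists, conclude that chloroquine slows this antigen's breakdown, and report that without adding an MHC-I control.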